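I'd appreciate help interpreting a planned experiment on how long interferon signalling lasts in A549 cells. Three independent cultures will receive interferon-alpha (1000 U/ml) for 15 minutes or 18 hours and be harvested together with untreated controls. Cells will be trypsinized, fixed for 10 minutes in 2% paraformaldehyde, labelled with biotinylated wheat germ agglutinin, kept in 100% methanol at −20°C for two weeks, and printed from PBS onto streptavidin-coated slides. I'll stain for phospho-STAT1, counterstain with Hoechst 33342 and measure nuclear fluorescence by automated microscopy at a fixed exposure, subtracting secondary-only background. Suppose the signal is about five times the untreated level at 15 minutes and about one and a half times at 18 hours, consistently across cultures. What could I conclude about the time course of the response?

Interferon-alpha triggers STAT1 tyrosine phosphorylation and nuclear entry within minutes. Over the following hours, receptor downregulation and feedback inhibitors such as SOCS1 and USP18 reduce the input while phosphatases clear the existing signal. Your numbers fit that pattern well.

Could two weeks in methanol have degraded or extracted the phospho-STAT1? The protein has already been crosslinked by paraformaldehyde, and methanol at −20°C precipitates it in place and essentially stops phosphatase and protease activity. This is a routine way to store cells for phospho-STAT staining. To create a false decline, storage would also have to strip signal preferentially from the 18-hour cells, yet all your samples are harvested together and stored equally long. The fivefold early response would itself confirm that the epitope survived well enough to measure, so storage doesn't change the interpretation.

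To compare the time points, use the increase over untreated cells. That is 4 baseline units at 15 minutes and 0.5 at 18 hours, so roughly one-eighth of the early induced signal is present at the later time. Fixed exposure and background subtraction make this a reasonable comparison, and agreement across three cultures supports the small late elevation. Two time points won't locate the peak or give a half-life, for which you would add samples at about 0.5, 1, 2, 4 and 8 hours.

You could conclude that interferon-alpha produces a rapid, strong rise in nuclear phospho-STAT1 in A549 cells, and that this response has largely subsided by 18 hours, with a modest signal remaining above the untreated level.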